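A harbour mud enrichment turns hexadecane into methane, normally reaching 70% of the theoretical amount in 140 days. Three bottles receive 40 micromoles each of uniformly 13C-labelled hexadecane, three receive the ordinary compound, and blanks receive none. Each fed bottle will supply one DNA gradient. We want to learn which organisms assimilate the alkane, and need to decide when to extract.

Heavy DNA accumulates as substrate is consumed, so comparable samples require equal consumption. Equal ages ensure that only when the curves coincide, and labelled hexadecane can lag by many weeks despite small kinetic isotope effects.

Each mole yields 12.25 moles of methane, so conversion here is blank-corrected methane divided by 490 micromoles. Therefore harvest each treatment at 343 net micromoles.

Without monitoring, the poorly known delay requires later, wider coverage. Take controls on days 126, 140 and 161, and labelled bottles on days 147, 196 and 238. Measure methane before extraction and pair by conversion.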